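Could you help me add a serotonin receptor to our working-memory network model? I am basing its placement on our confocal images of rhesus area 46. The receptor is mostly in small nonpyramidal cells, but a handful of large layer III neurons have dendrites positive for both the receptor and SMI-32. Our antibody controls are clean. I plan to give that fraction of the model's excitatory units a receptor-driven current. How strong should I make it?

First establish that the current belongs in excitatory units. SMI-32 also labels some large multipolar cells, probably interneurons, which could explain your entire handful despite clean controls. Their frequency is unknown, so check your tissue before calling any even putatively pyramidal. Trace each cell, requiring a pyramidal soma and one dominant dendrite heading toward the pia. Then costain area 46 for neurogranin, keeping the receptor protocol unchanged. Add the current if both checks support pyramidal identity. If the cells are multipolar and neurogranin overlap is absent, omit it. If the checks disagree, model both placements.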